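Can kidney cells die without raising an injury marker? In perfused chips they can. The marker KIM-1 must be produced and then released from the cell surface, and some toxic compounds leave its level unchanged, possibly by reducing release. Any measurement that relies on an intervening step can overlook cases in which that step fails.

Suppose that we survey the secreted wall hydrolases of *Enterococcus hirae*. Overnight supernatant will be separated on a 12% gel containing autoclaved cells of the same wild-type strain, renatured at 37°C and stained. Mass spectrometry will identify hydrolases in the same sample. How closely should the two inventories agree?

The gel has an intervening step of its own. Cleavage, like cell injury, becomes visible only through release, in this case of wall fragments. Expect the bands to favour strongly lytic enzymes, leaving other proteins on the list liable to be mislabelled inactive.

In the related *E. faecalis*, a hydrolase missed on normal walls appears on autoclaved cells lacking class A penicillin-binding proteins, probably because their sparser cross-links let fragments go. Whether *E. hirae* behaves alike needs testing.

Obtain a derivative of the same strain, since unrelated walls may be digested poorly, and verify reduced cross-linking by muropeptide analysis. Autoclave exponential-phase cells of both derivative and parent. Remove wall polymers from half of each with acid, which can raise or destroy digestibility depending on the enzyme. Compare the same supernatant on all four substrates, starting at 0.2% weight/volume.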